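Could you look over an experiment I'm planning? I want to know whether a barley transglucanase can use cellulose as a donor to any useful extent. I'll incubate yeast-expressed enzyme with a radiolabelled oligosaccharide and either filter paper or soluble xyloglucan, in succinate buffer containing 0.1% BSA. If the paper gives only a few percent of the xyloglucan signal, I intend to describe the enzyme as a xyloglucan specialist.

Test the buffer before assigning that label. A transglucanase can show much less activity on paper in 0.1% BSA than at percent levels, with little change on soluble donors. Whether yours does is unknown.

Run one batch on both donors at 0.1% and 3% BSA, in triplicate, and subtract heat-inactivated blanks. If paper activity climbs, titrate BSA and try the lowest near-maximal level for both donors. Otherwise, keep 0.1% and examine cellulose accessibility. Judge specificity from the resulting ratio, and quote the BSA concentration beside it.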